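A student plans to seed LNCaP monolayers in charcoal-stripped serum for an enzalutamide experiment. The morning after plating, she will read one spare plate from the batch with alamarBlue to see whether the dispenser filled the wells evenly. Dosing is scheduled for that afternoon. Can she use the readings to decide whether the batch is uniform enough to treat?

**1. Most people would simply compare fluorescence between wells. When does that mislead with these cells?**

It misleads after androgen-deprived monolayers have spent 48 hours in enzalutamide or abiraterone acetate. The signal then grows with dose, whereas DNA and ATP are steady or a little lower. For those cultures, cell number should be estimated from DNA, with ATP or counts as a cross-check.

**2. Does that problem affect the morning reading?**

It does not, because no drug has been added yet. All the wells hold the same cells in the same medium, so fluorescence within the assay's linear range is a reasonable guide to relative cell number. The seeding check needs no DNA assay.

**3. How should she proceed?**

She should add alamarBlue to 10% of the final volume, incubate all wells equally and subtract the medium-only background. She should then calculate the coefficient of variation, 100 × standard deviation/mean, and look for row, column or edge patterns. If variation meets her laboratory's usual limit and no pattern appears, she should accept the batch.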